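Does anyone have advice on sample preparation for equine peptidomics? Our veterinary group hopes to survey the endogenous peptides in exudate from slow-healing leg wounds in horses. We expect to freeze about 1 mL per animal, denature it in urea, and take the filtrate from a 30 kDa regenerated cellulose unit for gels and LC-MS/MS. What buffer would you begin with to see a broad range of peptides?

Start with 6 M urea plus 0.05% RapiGest, added before filtration. In frozen, sterile acute wound fluid, urea by itself gives fewer bands and fewer identifications than this combination. The gain hasn't been established for chronic wounds, including your horses', so build in a small check.

To 100 µL of exudate, add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, and RapiGest to a final 0.05%. Wait 30 minutes at room temperature and spin in the rinsed unit at 14,000 g for 30 minutes. Rinse through with 100 µL of the extraction buffer, keeping both filtrates together. For LC-MS/MS, acidify a portion and desalt on StageTips, leaving it undigested.

For the check, prepare one animal's exudate without RapiGest as well, and compare equal volumes on a silver-stained 10–20% Tricine gel. Plain urea may prove adequate for this material, but a weak urea-only lane can't show by itself that peptides are scarce. Keep RapiGest for the survey unless plain urea matches it on the gel and in replicate identifications.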